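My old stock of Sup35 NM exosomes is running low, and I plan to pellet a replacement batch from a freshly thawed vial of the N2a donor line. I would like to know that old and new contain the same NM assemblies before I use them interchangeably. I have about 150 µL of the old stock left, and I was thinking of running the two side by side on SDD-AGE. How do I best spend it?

I can't spend it all on agarose lanes. NM exosomes can pass that comparison and still be quite unlike after cross-linking, one heavy in monomer and small oligomers, the other in bigger multimers.

So I'll adjust both to the same NM content and keep detergent out until the reaction is over. Each tube gets 10 µL of vesicles and 5 µL of 0.015% glutaraldehyde, which makes 0.005%. It sits at 37°C for 15 minutes, then gets 1 µL of 1 M Tris-HCl, pH 8. SDS-PAGE and a blot will give me a qualitative answer.

I must grow the soluble-only line for exosomes as well. Its vesicles smear while its lysate shows no multimers, so using lysate would tempt me to call background aggregation.

What if the batches disagree? The dirtier one might simply be soaking up reagent. I'll save enough to repeat with total protein evened out by NM-free vesicles, at the usual, a weaker and a stronger dose. That leaves packing untouched, so I'll also sonicate some before cross-linking.

If the cross-linked patterns agree at equal total protein, I'll log the batches as matching by this test. If a difference outlasts both checks, I'll keep them separate.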